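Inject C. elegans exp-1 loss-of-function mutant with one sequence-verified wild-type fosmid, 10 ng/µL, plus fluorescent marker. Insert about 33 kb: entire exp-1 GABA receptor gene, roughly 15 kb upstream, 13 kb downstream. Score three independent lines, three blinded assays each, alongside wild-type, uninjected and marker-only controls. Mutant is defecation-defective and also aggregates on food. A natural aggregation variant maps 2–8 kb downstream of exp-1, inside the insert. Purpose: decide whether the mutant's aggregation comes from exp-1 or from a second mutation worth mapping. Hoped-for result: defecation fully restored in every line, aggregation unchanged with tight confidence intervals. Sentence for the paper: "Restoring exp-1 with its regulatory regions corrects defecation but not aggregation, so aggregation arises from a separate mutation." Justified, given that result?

The sentence rests on a failure to rescue, so I need to know whether the fosmid would have corrected aggregation if exp-1 were responsible. Sequence verification and restored defecation show that it makes functional receptor. Marker-only controls cover marker effects, and blinding with tight intervals makes a missed large rescue unlikely.

Is regulatory sequence missing? The natural variant's interval lies within the 13 kb of downstream flank, so that candidate region is included. More distant elements remain possible. And an independent aggregation variant mapping right beside exp-1 makes me more suspicious that this gene affects aggregation, perhaps through modest differences in expression.

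So does defecation vouch for the expression that aggregation needs? EXP-1 drives expulsion in enteric muscle, whereas I'd expect an aggregation effect to arise in neurons. Injected DNA forms multicopy extrachromosomal arrays, which are mosaically inherited and lack the normal chromosomal context. An array could supply enough receptor to the muscle while giving the relevant neurons too little or too much. Having the regulatory sequence on the fosmid doesn't establish that it works properly there.

Do three lines dispose of that? They protect against one unlucky array, but all share the same insert and the same kind of artificial context, so all could fail for the same reason. Tight intervals would only measure that failure precisely. The hoped-for result is therefore compatible both with a second mutation and with exp-1 causing both phenotypes, and mapping could mean chasing a mutation that doesn't exist.

Correcting the lesion at the endogenous locus would separate these readings, because it restores native dosage and regulation while retaining the strain's background, including any linked mutation. Aggregation should disappear if it depends on the exp-1 lesion and persist if something else is sufficient.

The sentence isn't justified. I'd write, "The fosmid rescued defecation but not aggregation, leaving the cause of aggregation unresolved." Then I'd repair the exp-1 lesion by CRISPR in the mutant strain, score two independent sequence-confirmed repaired lines, and map a second mutation only if they still aggregate.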